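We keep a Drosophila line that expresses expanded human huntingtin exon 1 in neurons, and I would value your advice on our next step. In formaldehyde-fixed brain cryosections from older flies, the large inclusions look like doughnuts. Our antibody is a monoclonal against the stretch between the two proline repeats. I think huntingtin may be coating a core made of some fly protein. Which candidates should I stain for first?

Make huntingtin itself your first candidate. Antibodies to that mixed stretch tend to label inclusion edges, while antibodies to the neighboring pure proline repeats can label the interior. Your doughnuts therefore do not show that huntingtin is missing from the middle.

Apply your antibody together with a proline-repeat antibody raised in another species, with no retrieval step. Obtain several repeat clones, as one failure tells you little. Process nontransgenic brains identically, because flies have proline-rich proteins of their own. In a central optical section, trace both intensities across every inclusion found by either antibody, and tally ringed, filled and unlabeled objects for each.

Should the repeat signal occupy the hole, with clean controls, you have evidence for huntingtin in the core, with different epitopes available there than at the edge. Should the holes persist with all clones, you still cannot choose among masking, epitope loss and restricted entry. A fluorescently tagged line could then show whether the protein is present, though not whether antibodies get in.

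These tendencies come mostly from cultured cells and one mouse model, so let your own sections decide.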